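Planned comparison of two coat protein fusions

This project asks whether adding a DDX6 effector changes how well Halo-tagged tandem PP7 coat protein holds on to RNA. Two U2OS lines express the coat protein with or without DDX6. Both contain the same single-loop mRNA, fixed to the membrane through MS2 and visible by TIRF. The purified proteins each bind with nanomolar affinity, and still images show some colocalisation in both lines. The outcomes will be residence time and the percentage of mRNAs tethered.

The design assumes rapid turnover. The unfused protein should exchange every few seconds in cells, while the fusion's behaviour must be measured. Time-lapse imaging at 10 to 15 s would chiefly record successive occupants and could make both proteins look stable.

**Residence time.** Sparsely labelled cells (1 nM ligand) will be filmed with 100 ms exposures, initially five times per second, keeping the interval within a tenth of the estimated dwell. Dark gaps will end visits, with only minimal bridging. For visits exceeding the detection limit d, the exponential estimate is τ = Σ(t − d)/n, where t is each observed duration, including tracks cut short, and n counts observed departures.

**Validation.** Each line will be tested across an eightfold laser power range and with a loop of roughly tenfold lower affinity. Power-insensitive dwell and shorter mutant visits, on RNAs still in view, will support dissociation, although slight photophysical effects may remain.

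**Percentage tethered.** Separate dishes will receive 100 nM ligand and be imaged at 2 s intervals for 5 min. In cells with more than 15 mRNAs, any single 8 s colocalisation will qualify a transcript. That threshold serves this outcome only.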